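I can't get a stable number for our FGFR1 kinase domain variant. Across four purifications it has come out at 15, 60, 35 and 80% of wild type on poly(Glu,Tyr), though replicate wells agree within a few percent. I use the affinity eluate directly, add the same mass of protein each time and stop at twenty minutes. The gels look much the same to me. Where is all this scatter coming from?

My best bet is that your preps differ in phosphorylation. FGFR1 autophosphorylates during expression, which greatly increases its activity, and a single time point mixes that head start with catalytic rate.

Preincubate concentrated variant and wild type with 1 mM ATP and 10 mM MgCl2 for 30 to 60 minutes at room temperature, desalt, and measure initial rates. If your existing preps converge, you have your answer. A phospho-FGFR Tyr653/654 blot before and after will back it up. For a uniform unphosphorylated start, coexpress with PTP1B.

If the scatter persists, suspect variable amounts of aggregate, which looks normal on SDS gels. Add size exclusion and remeasure the monomer's concentration. This also removes variable carryover of elution buffer. Purify wild type alongside each time, since your reference can drift too.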